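A barely slimy E. coli colony is easily written off as a poor capsule producer. It may be making plenty and keeping it attached, since sliminess probably depends on releasing the polymer. When a visible sign needs a further step, samples that skip that step are underrated.

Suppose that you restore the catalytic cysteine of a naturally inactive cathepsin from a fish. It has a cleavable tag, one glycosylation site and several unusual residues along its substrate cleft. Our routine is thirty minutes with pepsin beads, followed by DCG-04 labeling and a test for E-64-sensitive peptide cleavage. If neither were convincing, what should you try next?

Both tests require recognition of a particular ligand, which a working catalyst may lack. Peptide cleavage is the counterpart of making capsule, and ligand recognition of releasing it. Because DCG-04 is derived from E-64, an unusual cleft might fail both together, sending you off to redesign an enzyme that already works.

Restored cathepsin B can behave this way when it comes from an inactive paralog: it cleaves substrate, but resists E-64, fails to label and soon digests itself. Treat that as a possibility for the fish protein.

1. Purify the inactive parent in parallel, and include a pepsin-only mock.
2. Repeat activation at pH 4 and room temperature, adding several samples within five minutes.
3. Add 10 µM pepstatin A, spin, and assay straight away with 25 µM Z-Phe-Arg-AMC.
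4. Confirm by gel that processed parent remains.
5. Accept repeatable, mutant-only cleavage that increases with processing and concentration, even without normal inhibition.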